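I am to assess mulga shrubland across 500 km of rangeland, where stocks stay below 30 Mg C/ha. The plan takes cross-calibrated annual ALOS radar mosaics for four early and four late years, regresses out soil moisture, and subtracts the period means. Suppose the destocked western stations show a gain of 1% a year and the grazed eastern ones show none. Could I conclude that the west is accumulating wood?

Saturation is the obvious objection, but these stocks are well below the 50–75 Mg C/ha at which the signal flattens.

What bothers me more is that my two regions were measured on different occasions, and someone else assembled the pieces. Each occasion brings its own offset. If the assembler has also altered those offsets, they may no longer follow the variable that produced them, and regressing on it leaves them in place.

Here the pieces are satellite paths. Wetter late passes in the west, or wetter early ones there, would fake a gain or a loss respectively. Half a decibel over eight years amounts to 1.5% a year in power, so I couldn't yet credit the west with any growth.

In dry woodland, ALOS mosaic stripes can be only weakly related to soil moisture, probably partly because the provider has already adjusted them. For mulga that is a suspicion, which I'll check by overlaying path edges on the corrected change map. If change steps at those edges, I'll calculate annual percentage change in linear power for all 16 early–late pairs. Within overlapping windows three or four paths wide, I'll split each map by days between acquisitions and flag segments with outlying change. Areas flagged in most of their windows lose that pair, and each year enters its period's composite weighted by its surviving pairs. A real western gain should persist as the edges fade.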